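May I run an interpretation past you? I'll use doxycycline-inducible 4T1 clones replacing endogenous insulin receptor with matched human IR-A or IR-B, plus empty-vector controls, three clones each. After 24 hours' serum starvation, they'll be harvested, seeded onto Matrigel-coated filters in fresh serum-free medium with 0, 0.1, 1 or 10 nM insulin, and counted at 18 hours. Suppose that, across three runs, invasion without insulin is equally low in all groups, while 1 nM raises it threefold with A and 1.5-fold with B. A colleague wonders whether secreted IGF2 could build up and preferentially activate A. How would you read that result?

IGF2 does bind A better than B, so let me think about what it would take to explain this. The cells would need to build up something like nanomolar free IGF2. Whatever accumulated during starvation is discarded at harvest, leaving 18 hours to condition fresh medium. If they made enough to drive invasion, even locally, the A clones should already invade more than B or empty vector without insulin. Yet all the baselines are equally low, in an assay that readily detects A's response to 1 nM ligand.

Could a smaller amount be hiding there? Perhaps, but an amount too small to move the baseline is unlikely to create a twofold difference between isoforms once insulin is added. Equal baselines also mean the fold changes are directly comparable, and three clones each with matched receptors make a clonal quirk unlikely.

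So I'd drop my IGF2 concern. In these cells, IR-A supports stronger insulin-stimulated invasion than IR-B, giving about twice as many invading cells at 1 nM.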